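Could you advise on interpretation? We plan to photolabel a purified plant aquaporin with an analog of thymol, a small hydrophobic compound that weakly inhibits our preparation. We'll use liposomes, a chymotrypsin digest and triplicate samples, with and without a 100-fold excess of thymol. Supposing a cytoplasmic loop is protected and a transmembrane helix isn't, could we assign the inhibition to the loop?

That would eliminate a candidate on one criterion before anything else had examined it. Criteria drawn from familiar cases consistently reject genuine exceptions. In gene annotation, deleting every category marked "non-plant", with all its subcategories, also deletes real plant functions filed beneath animal-centered headings.

Your helix could be such an exception, leaving the loop with undeserved credit. A true site can keep its label despite 100-fold competitor, perhaps through tighter probe binding or joint occupancy. The evidence comes from one channel, so I only suspect it here. Nor does protection show that a site causes inhibition.

Give the loop priority and report the helix as unresolved. Try 3, 10, 30 and 100 µM probe, if that spans its active range. Early labeling with a plateau would favor a site, while linear growth would demote it. Dock thymol and probe, searching one or two helical turns around the labeled residue. Then mutate each plausible lining and measure water transport with and without thymol.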